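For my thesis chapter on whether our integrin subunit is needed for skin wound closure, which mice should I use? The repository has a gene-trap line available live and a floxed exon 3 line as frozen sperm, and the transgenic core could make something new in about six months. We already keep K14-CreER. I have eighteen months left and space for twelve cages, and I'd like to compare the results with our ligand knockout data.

Use the floxed exon 3 line with your K14-CreER, and order the IVF recovery now. It tests the adult epidermal requirement while avoiding developmental effects. Gene traps can be lethal, or leaky because splicing around the cassette restores normal transcript, and a new line would consume too much of your time. First confirm that exon 3 is in every isoform, that losing it shifts the frame or is known to eliminate the protein, and whether a selection cassette needs removing.

1. Allow three to four months for recovery, then two generations of crosses, putting your first wounds at around months ten to twelve.
2. Breed fl/fl CreER mice to fl/fl mates, using about four cages for breeding and eight for cohorts.
3. At seven weeks, give both Cre-positive and Cre-negative littermates tamoxifen, typically 75 mg/kg daily for five days. Wait two weeks and confirm protein loss in the epidermis, since integrins can persist. Use an antibody that would also detect a shortened product.
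4. Start with eight to ten mice per group and splinted 4 to 6 mm wounds. Measure re-epithelialisation histologically, because mouse wounds close largely by contraction.

Match the background, age, sex and wound protocol of your ligand study, and let that protocol override mine. If the integrin phenotype is milder, stain the wound edge for residual protein before invoking other receptors. If the ligand knockout is global, the gap could also reflect other cell types.

The gene trap is the better choice only if it is viable, verified to make no protein in skin, and you want a whole-body comparison. While waiting, pilot induction in K14-CreER mice, ideally with a reporter.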